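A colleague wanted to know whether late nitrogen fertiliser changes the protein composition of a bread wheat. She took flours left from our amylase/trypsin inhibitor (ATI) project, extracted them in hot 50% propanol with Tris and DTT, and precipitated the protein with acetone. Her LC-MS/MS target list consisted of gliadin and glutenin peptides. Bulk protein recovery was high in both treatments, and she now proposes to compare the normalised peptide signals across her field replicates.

Her preparation suits the question, and she should go ahead. It would deserve a second look if she were reporting ATIs. Those minor, salt-soluble proteins can be under-recovered even when bulk yield is high, particularly 0.19, 0.53 and WASI, and CM types gain nothing from the harsher conditions. Mild ammonium bicarbonate then tends to give a larger total. That finding is not universal, so an ATI analyst should test both extractions on replicate flours.

However, every target on her list is a gluten protein. Aqueous propanol dissolves gliadins, and heat with DTT releases glutenin subunits from their polymers. Switching to bicarbonate would leave most of her analytes in the pellet.

She should confirm peptide specificity, keep the preparation identical across samples and randomise the injection order. She can then compare each peptide between treatments, treating field plots as the replicates. Expressing signals both per flour mass and per total protein will distinguish a general rise in protein from a change in composition. Nothing needs to be extracted again.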